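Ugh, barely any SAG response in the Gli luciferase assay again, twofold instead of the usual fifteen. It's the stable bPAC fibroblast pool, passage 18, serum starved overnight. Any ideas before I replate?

My first bet is bPAC raising cAMP when you don't want it to. Room and hood lights can activate it, and it has some dark activity, so PKA could be holding Gli off. Handle the next plate under red light and keep it in foil from seeding to lysis.

Next is poor ciliation or drift in the pool by passage 18. Let the cells reach full confluence, starve in 0.5% serum for 24 hours, then give SAG for 30 to 48 hours. Thaw an early vial today as your fallback.

The SAG itself could also be off. Use a fresh aliquot at 100 to 200 nM, since the response falls again above about 1 µM.

Before replating, look at the raw counts. A raised baseline suggests basal pathway activity or reporter drift, while a normal baseline with weak induction fits the causes above. If you use Renilla and it has also dropped, suspect cell loss, transfection or reagents.

Then run one plate of the pool and parental cells in the dark, with old and fresh SAG. If darkness restores the response, it was stray light. If only the parentals respond, switch to the early vial or sort for lower bPAC expression. If both fail with fresh SAG, stain for ARL13B and test for mycoplasma.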